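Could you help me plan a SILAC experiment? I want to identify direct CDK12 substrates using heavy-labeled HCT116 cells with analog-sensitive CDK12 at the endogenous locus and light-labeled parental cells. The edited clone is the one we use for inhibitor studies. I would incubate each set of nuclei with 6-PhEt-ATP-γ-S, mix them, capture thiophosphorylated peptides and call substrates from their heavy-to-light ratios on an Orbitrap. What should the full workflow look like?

The most valuable change is to express additional analog-sensitive CDK12 in your edited clone. Although the clone serves for inhibition, its nuclei thiophosphorylate too weakly for mapping, and even the RNA polymerase II C-terminal domain is missed. SILAC helps you compare captured peptides, but it cannot put thiophosphate on more of them. Extra kinase brings out that known substrate and yields about four times as many candidates in ordinary mapping, although your count will depend on your ratio cutoff.

1. Introduce a Flag-tagged analog-sensitive CDK12 construct into the clone, keeping the original cells for validation.
2. Show by immunoblot that CDK12 has increased. Purify it through the Flag tag and confirm bound cyclin K by mass spectrometry.
3. Grow the overexpressing cells in heavy medium and the parental cells in light medium. Swap the labels for a second biological replicate.
4. Incubate the nuclei separately at 30°C for two hours in hypotonic buffer with 100 µM 6-PhEt-ATP-γ-S, 2 mM MgCl₂ and 0.5 mM MnCl₂. Process overexpressing nuclei with ordinary ATP as a separate control.
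5. Combine 1 mg of protein from each member of a pair, digest it, and purify the thiophosphorylated peptides for the Orbitrap.
6. Retain sites found in both replicates, and discard those present in the parental channel or the ATP control. Look for the polymerase C-terminal domain among the survivors.
7. Run phosphoproteomics on the original clone with and without its inhibitor. This matters because many added sites could be off-target, which neither a high ratio nor cyclin K binding rules out. Add a THZ531 condition to inhibit CDK12 together with CDK13, which can stand in for it. Plan on fewer than half of the candidates decreasing, and list the others as unsettled.
8. A decrease may be downstream of CDK12 or belong to CDK13, so test your leading candidates with purified CDK12–cyclin K.

Make the overexpressing cells before you spend money on heavy medium.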